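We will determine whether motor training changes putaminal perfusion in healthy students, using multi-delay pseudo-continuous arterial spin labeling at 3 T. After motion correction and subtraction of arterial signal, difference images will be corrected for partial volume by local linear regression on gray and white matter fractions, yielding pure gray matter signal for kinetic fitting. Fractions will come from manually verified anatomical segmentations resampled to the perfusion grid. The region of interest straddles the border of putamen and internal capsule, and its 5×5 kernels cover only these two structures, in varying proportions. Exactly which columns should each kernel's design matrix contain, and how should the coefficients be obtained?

The difference signal in each voxel is the gray fraction times the pure gray signal, plus the white fraction times the pure white signal. The question is whether anything here needs another term.

Cerebrospinal fluid doesn't, since the kernels contain none, and arterial signal has already been subtracted. Automated segmentation can mislabel putamen as partly white matter, but you have verified yours manually. Mixing different gray structures would strain the assumption of uniform local signal, but these kernels contain only putamen and internal capsule. White matter has weaker, later signal, which its own coefficient accommodates at each delay.

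An intercept would actually break the fit. The two fractions sum to one in every voxel, so a constant column would equal their sum and make the matrix singular. Without it, the columns are independent as long as the proportions vary across the kernel, which you say they do.

I am confident the standard method applies, so go ahead as usual. Each design matrix P should have 25 rows and exactly two columns, the gray matter fraction and the white matter fraction, uncentered and with no intercept. For each delay, put the 25 difference values in a vector y and solve by ordinary least squares, giving b = (PᵀP)⁻¹Pᵀy, conveniently computed by QR decomposition or the pseudoinverse. Assign the two coefficients to the central voxel. The first is the pure gray matter difference signal, and its values across delays go into your kinetic fit.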